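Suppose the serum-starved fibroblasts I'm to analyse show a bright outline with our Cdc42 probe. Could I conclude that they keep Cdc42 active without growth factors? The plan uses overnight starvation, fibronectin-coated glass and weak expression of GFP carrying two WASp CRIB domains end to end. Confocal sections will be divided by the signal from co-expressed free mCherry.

Most people would ask whether cell thickness could fake an outline, but the ratio to free mCherry covers that.

I'm less comfortable inferring activity from the resting position of a probe built from repeats. An interaction too feeble to hold one domain may hold two, so location need no longer reflect the intended target. Here the extra partner could be phosphoinositides, which WASp interacts with. That mechanism is unproven, but the direct CRIB tandem does outline unstimulated HeLa cells, even when weakly expressed. If fibroblasts treat it similarly, I'd credit them with Cdc42 activity they may not have.

The outline alone therefore wouldn't support the claim. I'll repeat the imaging with GFP placed between the two domains, and with a single CRIB on dimericTomato, each beside a free fluorescent protein of another colour. In HeLa these arrangements partly prevent prelocalization and respond better than a single domain. I'll also recruit ITSN1 with rapamycin to confirm that they respond in our cells. If they start cytosolic and then move, I'll treat the tandem's outline as suspect and make the measurements with the better responder.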